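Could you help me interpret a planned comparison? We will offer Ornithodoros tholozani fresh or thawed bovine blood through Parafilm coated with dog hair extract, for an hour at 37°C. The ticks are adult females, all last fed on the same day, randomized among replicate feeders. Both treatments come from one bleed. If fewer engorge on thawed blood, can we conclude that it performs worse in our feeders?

Unequal hunger is the obvious concern, but a shared feeding date and random allocation deal with that.

You are also judging food that sits behind a barrier, which can mislead when animals cannot get through to it. Larvae of this species feed poorly through membranes, probably because they are too small to attach, and are therefore immersed in blood overnight. Flat larvae on a film would tell you little about the blood beneath.

That difficulty requires a stage unable to use the membrane, and you have only adults, which feed through it. Go ahead with five females over 1.5 mL per feeder. A consistent shortfall across feeders would support your conclusion for this batch of blood.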